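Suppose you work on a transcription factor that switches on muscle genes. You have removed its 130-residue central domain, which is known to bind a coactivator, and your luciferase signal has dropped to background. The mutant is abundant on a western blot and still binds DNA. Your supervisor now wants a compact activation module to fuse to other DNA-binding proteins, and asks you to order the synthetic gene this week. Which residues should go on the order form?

Hold the order until you have a fragment that activates by itself. Removing 130 residues can disable an intact element next door, so you might buy the wrong piece. Neither the blot nor DNA binding excludes that.

Trim one isoform progressively from each end, putting the pieces on the same tagged DNA-binding domain. Meanwhile, in the full protein, walk deletions of 10 to 25 residues across the central domain and both flanks, without gaps. Score each as (mutant − empty vector)/(wild type − empty vector), within one experiment and with replicates.

Now read the two series together. An essential stretch inside the domain supports your first choice. If only a flanking deletion kills activation, and a fragment carrying that flank works without the domain, your module lies in the flank.

Next, refill each damaging gap with scrambled or unrelated residues of equal length. If activation returns, that stretch probably provides spacing. Repeat this for any other activity you need, because the answer can differ. Order the smallest active fragment once you know that it contains the required segment and keeps the original specificity.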